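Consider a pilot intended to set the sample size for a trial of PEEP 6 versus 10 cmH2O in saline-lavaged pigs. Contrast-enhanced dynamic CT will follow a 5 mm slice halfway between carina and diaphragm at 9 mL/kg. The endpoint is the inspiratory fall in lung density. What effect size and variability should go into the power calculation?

Begin with the known profile: in such pigs, density rises cranially by about 3 HU/mm. Call this gradient g, and let the slice's expiratory density be E.

Suppose inspiration shifts tissue caudally by d. The tissue now in view began d further cranially, at density E + gd. If its own density falls by T, the scanner reads E + gd − T. The observed fall is therefore F = T − gd.

With g and d positive, F probably underestimates T. Zero gradient leaves little motion bias, and a negative one may exaggerate the fall. This idealisation indicates direction, but recovering T from it has yet to be shown to work.

The gradient is not consistent across laboratories, so include a check in the pilot. In a few ventilated pigs, compare three simultaneous adjacent 5 mm slices centred on yours, using routine contrast and segmentation. Separate phases and groups, and confirm caudal movement with a landmark. Call F probably conservative only if both signs are positive.

The trial will measure F, so power it on the uncorrected fall's pilot variability and the smallest fixed-plane difference worth detecting.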